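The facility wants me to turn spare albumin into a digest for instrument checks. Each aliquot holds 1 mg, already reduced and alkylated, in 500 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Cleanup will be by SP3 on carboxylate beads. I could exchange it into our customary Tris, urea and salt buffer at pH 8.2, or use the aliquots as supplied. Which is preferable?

The case for exchanging rests on this protein's reputation, earned in a form that it no longer has. Once something has been unfolded and moved into another solvent, its old habits are a weak guide to its partitioning.

I think of albumin as hard to precipitate, and with SDS on it I picture it bouncing off negative beads. But mine is denatured, and ethanol will probably weaken the SDS coating and collect the chains on the bead surface. By underrating capture I would add an exchange step, with its own losses, to solve a problem I don't have.

Albumin binds at better than 90% from this pH 6.0 mixture. The Tris buffer offers no gain, though the two differ in too many ways for me to credit acidity itself. I will add each aliquot directly to 5 mg of drained beads, mix, add 500 µl of ethanol, and wash five times with 80% ethanol before digesting. I will save one supernatant for a gel, and skip the exchange.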